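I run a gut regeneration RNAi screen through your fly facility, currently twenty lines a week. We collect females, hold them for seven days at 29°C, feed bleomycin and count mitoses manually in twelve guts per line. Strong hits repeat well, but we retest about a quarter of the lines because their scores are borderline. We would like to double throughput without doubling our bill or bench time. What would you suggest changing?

I would switch to two-stage scoring. Treat twelve or more females per line as now, but initially count only five or six guts, dropping lines that look clearly normal and finishing only the possible hits. Before committing, resample your existing counts to choose cutoffs that would have kept nearly all your confirmed hits.

If counting is the slow step, fix all the guts together and leave the reserves uncounted. Automated pH3 counting in Fiji or CellProfiler could save more, provided it agrees with your manual counts and imaging charges don't eat the saving. If dissection is the slow step, dissect just six per line and confirm candidates from a fresh cross. Forty lines at six guts is the same 240 you handle now.

I would also cut the borderline retests, which cost about five lines a week. Score log-transformed counts against the batch median, or matched controls if your library is rich in hits, include a known positive, and retest only effects large enough to follow up. Single-use bleomycin aliquots from one lot and fixed feeding times should reduce the scatter.

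Twice the lines still means more crosses and stock charges, so use one cross vial per line and ask for the bill broken down by item. A driver stock carrying hs-hid on the Y removes most virgin collecting.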